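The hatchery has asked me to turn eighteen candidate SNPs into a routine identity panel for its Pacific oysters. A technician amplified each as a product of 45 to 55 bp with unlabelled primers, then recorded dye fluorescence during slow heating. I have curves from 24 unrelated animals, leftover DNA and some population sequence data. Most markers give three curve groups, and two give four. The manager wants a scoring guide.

Two alleles make only three genotypes, so I need to explain those fourth groups before writing any guide. Primers cover most of these products and could hide another variant. Even a 5' mismatch can delay copying of one chromosome. The primer overwrites the difference, but the deficit persists, pulling a heterozygote's curve toward the perfectly matched allele's homozygote. Scoring by nearest curve could then misidentify oysters.

I will look for multiple heterozygote shapes in both normalised and derivative plots and repeat those samples. If the shapes persist, I will withhold the calls and use outside primers to sequence about 500 bp from an odd heterozygote, an ordinary one and a homozygote. The short product would just give my primers back. Evidence for the 5' effect is limited, so I want to see the actual binding sites.

Any assay with a variable site gets replaced by a spare whose primers avoid known variants from end to end. For the keepers, I will run replicates and sequence members of every group, including apparent homozygotes, because complete dropout would look normal.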